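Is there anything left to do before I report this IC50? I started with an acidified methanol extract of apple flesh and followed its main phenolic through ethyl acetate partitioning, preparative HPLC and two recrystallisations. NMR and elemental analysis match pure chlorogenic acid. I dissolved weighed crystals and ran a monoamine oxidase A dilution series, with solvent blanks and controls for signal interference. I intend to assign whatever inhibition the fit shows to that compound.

Go ahead and report the result for chlorogenic acid in molar units. Subtract the appropriate backgrounds, express each rate relative to the solvent control, and fit activity against log concentration. Give the IC50 with its uncertainty across independent runs, along with the enzyme source, substrate concentration and incubation time. If inhibition never reaches half, state that the IC50 exceeds your highest concentration.

Attribution does become a problem when people assay the clarified apple extract itself. Acidified methanol and centrifugation leave thaumatin-like protein behind, visible on a Coomassie gel at roughly 33 kDa. That protein fraction inhibits monoamine oxidase A, so it has to be separated before the phenolics get the credit.

What went into your wells, though, was a recrystallised small molecule of established purity. Partitioning, chromatography and crystallisation have already left the protein behind, and your analyses support the composition of the solid you weighed. Running a protein gel or a gel filtration column would only use up material. Include the purity data and assay controls in your methods, and write it up.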